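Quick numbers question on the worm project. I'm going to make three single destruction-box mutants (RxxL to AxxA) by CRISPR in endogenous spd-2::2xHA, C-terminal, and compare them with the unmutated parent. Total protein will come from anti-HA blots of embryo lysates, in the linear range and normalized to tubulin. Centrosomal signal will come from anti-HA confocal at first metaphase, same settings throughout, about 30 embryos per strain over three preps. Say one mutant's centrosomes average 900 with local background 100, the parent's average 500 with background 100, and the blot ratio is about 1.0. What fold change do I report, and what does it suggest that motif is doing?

Subtract the background first: (900 − 100)/(500 − 100) gives 2.0-fold, whereas the raw values would understate it at 1.8. With a blot ratio near 1.0, the natural reading is that the mutant puts twice as much SPD-2 at the centrosome from about the same total pool.

The thing I'd consider is whether the C-terminal 2xHA compromises SPD-2, making the parent a poor baseline. But both strains carry the same tag at the same locus, so a general effect on function or detection is shared. To create this difference, the tag would have to interact specifically with the AxxA substitution, and nothing here suggests that. It is only about twenty residues, and because SPD-2 is essential for centrosome maturation and spindle assembly, serious impairment would show up as failed divisions and dead embryos while you maintained the parent.

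So the straightforward reading holds. Report a 2.0-fold increase in background-subtracted centrosomal SPD-2 at first metaphase, with no detectable change in total protein. Average the two centrosomes within each embryo, and show the ratio for each of the three preps with a confidence interval.

This suggests that the motif normally limits SPD-2 accumulation at centrosomes, through recruitment, retention or local removal, without setting its bulk abundance. It doesn't establish APC/C-mediated destruction, although turnover of a small centrosomal pool remains possible, since that would barely register in an embryo lysate.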